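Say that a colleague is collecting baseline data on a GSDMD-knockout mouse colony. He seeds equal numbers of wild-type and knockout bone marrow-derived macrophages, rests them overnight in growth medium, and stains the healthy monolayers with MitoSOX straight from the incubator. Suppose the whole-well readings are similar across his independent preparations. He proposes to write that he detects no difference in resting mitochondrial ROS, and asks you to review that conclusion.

His comparison supports the sentence he wants to write. Similar MitoSOX readings become hard to interpret when a trigger of pyroptosis, such as a bacterial infection, makes one genotype lyse more than the other. In that setting, the assay is run with and without glycine so that the genotypes can also be compared at matched lysis.

These macrophages go directly from overnight rest into the dye. They are healthy, they were seeded equally, and they have received nothing that would set off cell death. There is no excess wild-type rupture to suppress, so neither glycine wells nor an added lysis assay would help answer his question.

He can analyze the plate in the usual way, subtracting background, averaging technical replicates and comparing genotypes with each independent preparation as one observation. The figure should display those observations along with the estimated difference and its confidence interval. He should then report, as planned, that resting wild-type and GSDMD-knockout macrophages show no detectable difference in MitoSOX signal.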